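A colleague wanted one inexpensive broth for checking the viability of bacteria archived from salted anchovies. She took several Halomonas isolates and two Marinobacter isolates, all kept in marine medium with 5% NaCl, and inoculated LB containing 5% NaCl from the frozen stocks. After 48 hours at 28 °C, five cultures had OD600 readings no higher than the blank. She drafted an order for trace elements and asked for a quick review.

The order should wait. Keeping NaCl at 5% looks like a controlled comparison, yet a concentration sufficient in marine medium can be too low in LB. For Halomonas with modest listed requirements, going up to 8% resolves most such failures without any supplement.

She should dissolve 10 g tryptone and 5 g yeast extract per litre with NaCl totalling 80 g, and make a second batch with 20 g for isolates that favour less. Each stock should go into both, and into its old medium to show that it is alive. Two days is also too short, as cultures started from the freezer deserve 14. Whatever grows should be transferred to fresh broth of identical composition for confirmation, and logged with both base and salt level.

Anything negative at 2%, 5% and 8% keeps its marine medium. Trace elements then become worth trying, and count as required only if they restore growth.

This advice rests mainly on Halomonas turbidity readings. For Marinobacter, she must let her own paired cultures decide.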